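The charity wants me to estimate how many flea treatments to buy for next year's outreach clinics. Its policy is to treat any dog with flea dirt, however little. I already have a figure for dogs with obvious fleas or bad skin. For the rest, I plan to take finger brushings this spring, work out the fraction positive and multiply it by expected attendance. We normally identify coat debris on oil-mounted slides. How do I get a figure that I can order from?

A fraction taken straight from slides could leave me badly short of doses. In these dogs, wet blotting paper reads positive more often, mainly in lightly contaminated samples. Microscopy flags only about half of those positive by either test on halved brushings. I can't just double my order, though, because some extra paper positives may be bloody crusts.

So I'll remove hair and crusts, halve the spring samples and read the halves blind. One goes into liquid paraffin for scanning at ×40. The other goes on folded white blotting paper (37 × 100 mm), where I'll mark remaining crusts and dark red, round or comma-shaped particles at ×40. Then I'll add three drops of sterile water and leave it to dry for ten minutes. Reddish halos from the particles mean dirt, those from crusts are false, and unmarked ones are inconclusive. I'll look over paper-only dogs for scratches.

Dividing samples costs each test some traces, so this may not outdo a single whole-sample test. If the extra halos are dirt, I'll start with the fraction positive on either half, multiply by attendance and use that same rule at the clinics.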